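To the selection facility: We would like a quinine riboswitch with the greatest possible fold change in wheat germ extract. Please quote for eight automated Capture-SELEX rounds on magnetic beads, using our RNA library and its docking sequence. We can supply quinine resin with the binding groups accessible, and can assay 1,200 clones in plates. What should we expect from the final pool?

Thank you for the request. Your whole library would travel through a single recovery process. Where such a process suits some sequences better than others, the output can be a poor guide to the input. Cloning synthetic DNA pools is an example: some designs nearly disappear, for unresolved reasons, and further colony picking does little good.

Here the reason for loss is known. Aptamers that incorporate the docking sequence into their fold attach badly to the beads, whether a robot or a person does the washing. If selection succeeds, expect a few dominant sequences that dock well and release with quinine. Their performance could fall short of your library's best.

Capture can exclude the strongest regulator in yeast, although that rests on little evidence and remains a suspicion for your extract. To find out, we suggest sending half the library through about ten rounds on your resin, with roughly 500 µM quinine for elution. We would return rounds six, eight and ten. Assay about 100 clones from each pool in both arms, then use spare wells on the late column pools, however flat their averages. Retest any outliers and check whether they bind the capture oligonucleotide.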